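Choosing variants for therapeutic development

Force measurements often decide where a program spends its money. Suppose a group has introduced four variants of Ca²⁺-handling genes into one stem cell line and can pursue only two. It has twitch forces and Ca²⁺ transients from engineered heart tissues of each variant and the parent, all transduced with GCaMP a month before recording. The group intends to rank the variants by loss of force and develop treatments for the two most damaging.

The ranking should rest on tissues that never expressed the reporter. By binding Ca²⁺ throughout maturation, GCaMP can ease the damage a variant causes while slightly weakening the parent. The benefit need not be equal among variants. A severe variant that responds well to buffering could fall to last place and be abandoned because it was already being treated.

Before choosing, prepare all five lines with no vector, empty vector and reporter, using matched doses and recording conditions over independent batches. For each variant and condition, let R be mean variant force divided by mean parental force. Rank by 1 − R without vector.

To judge the older data, calculate I = R(reporter) / R(empty vector) for each variant. Its confidence interval comes from the genotype-by-vector term in a model of log force that includes batch. Where I exceeds one, the reporter makes that variant look milder.

Such rescue has little documentation beyond one phospholamban background, and other variants may be unaffected or worsened. No common multiplier can repair the original ranking.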